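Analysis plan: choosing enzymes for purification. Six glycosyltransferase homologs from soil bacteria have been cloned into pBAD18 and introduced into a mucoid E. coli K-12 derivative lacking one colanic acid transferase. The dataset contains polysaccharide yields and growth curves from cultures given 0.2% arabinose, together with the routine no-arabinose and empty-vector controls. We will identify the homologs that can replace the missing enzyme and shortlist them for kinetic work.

A shortlist based on induced yields could discard working enzymes. Promoter leakage may supply enough transferase, while induction can depress polysaccharide to mutant levels. We will therefore score uninduced cultures first, against matched empty-vector mutant and parent, and accept reproducible rescue even if arabinose abolishes it. We will also induce each construct in the parent with its transferase intact. If yield or growth falls relative to empty vector, failure at that dose cannot exclude the homolog. Evidence for this effect is limited, and some homologs may need induction, so both conditions will be scored.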